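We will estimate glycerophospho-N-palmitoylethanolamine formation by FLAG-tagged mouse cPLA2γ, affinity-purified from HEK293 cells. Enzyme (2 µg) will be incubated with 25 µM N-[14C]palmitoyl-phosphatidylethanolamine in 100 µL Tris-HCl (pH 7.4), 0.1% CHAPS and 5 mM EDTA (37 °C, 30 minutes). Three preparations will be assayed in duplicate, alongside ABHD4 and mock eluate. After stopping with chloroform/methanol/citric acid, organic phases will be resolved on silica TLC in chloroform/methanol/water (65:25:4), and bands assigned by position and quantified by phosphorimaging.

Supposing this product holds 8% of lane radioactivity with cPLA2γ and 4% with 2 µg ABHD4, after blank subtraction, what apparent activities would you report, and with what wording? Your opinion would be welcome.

I'll work out the amounts first. Each tube holds 2.5 nmol of substrate, so 8% corresponds to 200 pmol of product and 4% to 100 pmol. Two micrograms is roughly 30 pmol of cPLA2γ or 50 pmol of ABHD4, so substrate starts in large excess. EDTA is fine, since neither enzyme needs calcium.

Could the band be something else? With the label in the N-palmitoyl chain, my alternatives are the lyso intermediate, palmitoylethanolamide and palmitic acid. In this solvent the last two run high, as does the substrate, and the lyso intermediate should run well above the much more polar, single-chain glycerophospho product. With ABHD4 providing a reference and mock eluate covering background activities, I think misassignment is unlikely.

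That polarity does make me consider loss to the aqueous phase. Acidification should help recovery, but may not make it complete. If recovery were, say, 70%, both rates would read roughly 30% low. The same product is extracted in both assays, so their ratio would barely move, and counting an aqueous aliquot would size the loss.

Finally, formation takes two deacylations, so it may lag while the intermediate accumulates. The final product uses little substrate, and the same lanes will show whether the intermediate has used much more. This limits me to a 30-minute average, which is adequate for an apparent activity.

Dividing by 30 minutes and 0.002 mg, I would report: "With 25 µM N-palmitoyl-phosphatidylethanolamine in 0.1% CHAPS and 5 mM EDTA, the cPLA2γ and ABHD4 preparations formed glycerophospho-N-palmitoylethanolamine, assigned by TLC mobility, at apparent activities of 3.3 and 1.7 nmol/min/mg protein, respectively (30-minute averages, uncorrected for extraction recovery)." I would describe cPLA2γ as giving about twice as much product per milligram under these conditions.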